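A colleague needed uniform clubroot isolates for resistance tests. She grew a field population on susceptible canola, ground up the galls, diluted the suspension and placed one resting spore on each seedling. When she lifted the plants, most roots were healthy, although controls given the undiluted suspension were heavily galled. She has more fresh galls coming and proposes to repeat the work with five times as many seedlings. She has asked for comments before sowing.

Her poor yield is normal for single spores, and scaling up would mostly produce more healthy plants. She should change the unit she picks to one whole infected host cell.

It is natural to fear that a cell's thousands of spores would carry over the gall's diversity. In practice, the resulting isolate is usually nearly pure, and most pots become infected. Dominance of one genotype per cell is the likely explanation, though seedling infection may narrow diversity too.

She should loosen mature gall tissue with 1% cellulase and 0.5% pectolyase in protoplast buffer for 90 minutes, then choose cells that are neither leaking nor subdivided. Each must go through clean drops until no stray spores are visible. After gentle bead vortexing, its whole contents go onto three six-day-old susceptible seedlings in one pot for five weeks.

An occasional isolate remains mixed, so she should screen all of them with SNP markers that show both alleles in the parent. Sequencing at 40× or more should then confirm about 1% mixed calls or less. Several verified isolates should go forward, since one gall can contain several races.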